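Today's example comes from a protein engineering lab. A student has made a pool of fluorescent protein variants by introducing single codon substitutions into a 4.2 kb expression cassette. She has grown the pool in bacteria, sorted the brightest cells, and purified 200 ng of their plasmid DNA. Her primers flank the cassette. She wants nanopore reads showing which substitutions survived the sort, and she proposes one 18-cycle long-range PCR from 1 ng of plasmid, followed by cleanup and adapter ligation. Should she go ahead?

Every cassette in this pool is 4.2 kb long, because swapping one codon for another leaves the length unchanged. She also has plenty of template, since a nanogram of an ordinary plasmid contains around a hundred million molecules.

Remember when we need something more elaborate. A few dozen templates ranging from under 1 kb to 10 kb require extensive amplification, and one continuous PCR may give too little product or favor the short ones. There we would amplify in four rounds of ten cycles, cleaning with beads and moving a third into fresh mix between rounds, before considering size fractionation.

Our student has no short class of templates to compete with a long one, and she can reach library amounts in few cycles. Extra rounds would only add handling and polymerase errors.

So yes, she should run her single PCR with a proofreading enzyme and enough extension time for 4.2 kb. She should then confirm one band on a gel, clean and quantify the product, and ligate her adapters.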